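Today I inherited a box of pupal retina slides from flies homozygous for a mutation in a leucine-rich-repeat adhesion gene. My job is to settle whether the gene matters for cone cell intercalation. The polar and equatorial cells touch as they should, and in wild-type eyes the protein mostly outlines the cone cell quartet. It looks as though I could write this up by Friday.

These slides never put a mutant cell beside a normal one, so they could miss an effect of relative adhesion. I need small, marked clones of this allele before I call it dispensable. Given that outline staining, I must genotype both primary pigment cells as well as the cones. I will count failed intercalations separately for mutant anterior/posterior, polar/equatorial, and pigment cells, splitting one mutant from two, because pooling would blur any sensitive position. If a class fails more often than both neighboring wild-type ommatidia and homozygotes, differences between cells probably matter.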